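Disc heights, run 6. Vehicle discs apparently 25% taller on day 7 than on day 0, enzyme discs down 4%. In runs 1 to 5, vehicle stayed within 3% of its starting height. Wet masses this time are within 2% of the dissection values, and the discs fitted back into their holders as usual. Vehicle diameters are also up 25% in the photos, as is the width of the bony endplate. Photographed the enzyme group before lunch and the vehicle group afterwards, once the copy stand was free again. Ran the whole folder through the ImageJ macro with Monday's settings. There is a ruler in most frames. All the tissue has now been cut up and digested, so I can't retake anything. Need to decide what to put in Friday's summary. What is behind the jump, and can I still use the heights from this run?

The jump is almost certainly magnification, since bone can't widen by 25% and wet masses barely changed. The camera height or zoom probably changed between sessions, while the macro kept Monday's scale.

I can rescue the heights by recalibrating each original photo from its ruler, with the macro's fixed scale and ImageJ's global calibration turned off. That includes day 0 and the enzyme group. For frames without a ruler, I'll use one from the same sitting if the framing matches, or scale to that disc's day 0 endplate width. Ruler-corrected endplate widths should match day 0, and I'll exclude anything I can't calibrate.

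Friday's summary gets the remeasured heights, with vehicle probably near baseline, and a note explaining the correction. Next run, every frame gets a ruler level with the measured face.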